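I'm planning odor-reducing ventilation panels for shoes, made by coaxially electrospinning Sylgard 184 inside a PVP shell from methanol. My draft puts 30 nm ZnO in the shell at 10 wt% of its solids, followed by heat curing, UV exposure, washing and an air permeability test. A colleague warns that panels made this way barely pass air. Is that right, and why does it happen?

Yes. The fibers look normal with the shell on, but the finished film is nearly airtight and much of its ZnO washes away. Most likely the gaps between fibers shrink or seal. That could come from ZnO interfering with the cure, letting cores merge when the shell dissolves, or from ZnO under UV bonding fibers that have already cured. Adding the particles last retains more of them and usually preserves airflow. For your panels, spin with plain PVP, cure, wash, and then attach ZnO from isopropanol under 365 nm light.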